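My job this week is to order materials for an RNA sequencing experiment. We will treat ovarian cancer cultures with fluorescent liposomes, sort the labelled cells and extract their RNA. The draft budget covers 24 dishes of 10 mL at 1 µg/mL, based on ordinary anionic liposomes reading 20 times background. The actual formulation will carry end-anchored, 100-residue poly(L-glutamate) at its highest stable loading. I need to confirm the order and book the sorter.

The combination of end anchoring and full loading is what changes this order. In that format, poly(L-glutamate) can shield liposomes and cut association to around a tenth of the bare level. Our signal would become 1 + 0.1 × 19, or roughly three times background. Many cells could miss the sorting gate, leaving too little RNA.

The draft allows 240 µg of lipid. I will provisionally request 2.4 mg, with 0.36 mg of polymer, plus extra for preparation losses and a pilot. Before booking, I will compare bare particles at 1 µg/mL with grafted ones at 1, 3, 10 and 20 µg/mL. After removing autofluorescence and allowing for brightness, I can interpolate the dose that matches the bare signal, then check viability and wash background.

The tenfold penalty is known from just one line, and more lipid may not overcome it. If it does not, I will suggest adsorbing the polymer onto a poly(L-arginine) layer, which can boost association about tenfold. I will not reuse this budget for other grafts, since anchored hyaluronan can increase uptake in liver cancer cells with abundant CD44.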